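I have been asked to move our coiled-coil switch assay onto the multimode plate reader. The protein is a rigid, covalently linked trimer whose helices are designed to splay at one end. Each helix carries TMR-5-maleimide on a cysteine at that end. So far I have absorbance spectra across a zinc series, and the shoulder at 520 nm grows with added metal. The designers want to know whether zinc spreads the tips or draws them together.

Most people would first read the growing stacked-dimer shoulder as tightening. But these short-tethered dyes need room to align, so splaying could also increase stacking. Evidence for that reversal is narrow, so I will calibrate the shoulder on known states.

For separation, I will measure anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias, at 0.05 and 0.6 dye per helix. Energy transfer between neighbors depolarizes emission. Rising r in heavily labeled wells therefore indicates spreading, provided sparse wells stay flat and separately measured lifetimes match throughout.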